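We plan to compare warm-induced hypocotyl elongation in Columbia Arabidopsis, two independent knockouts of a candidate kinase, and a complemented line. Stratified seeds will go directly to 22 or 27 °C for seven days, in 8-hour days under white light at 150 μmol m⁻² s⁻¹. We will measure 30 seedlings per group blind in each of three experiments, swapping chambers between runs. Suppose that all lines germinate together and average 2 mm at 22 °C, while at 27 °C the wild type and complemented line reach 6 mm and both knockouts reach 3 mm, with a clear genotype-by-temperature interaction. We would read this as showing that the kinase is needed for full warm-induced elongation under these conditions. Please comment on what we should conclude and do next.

Let's see whether anything here departs from the conditions that make this assay work. Warm-induced elongation is ordinarily measured in young, light-grown Columbia seedlings, where light keeps the cool hypocotyls short and leaves room for a response. Short days promote elongation and could use up that room, especially in dim light. But your light is reasonably strong, and the wild type goes from 2 to 6 mm, so the assay clearly has range.

Moving seeds straight to the two temperatures could confound elongation with germination, because a mutant that emerged late in the warmth would have less time to grow. You have all lines germinating together, so that falls away. A peculiar chamber is an unlikely explanation once chambers are swapped across three experiments, and blind measurement deals with selective scoring. An unrelated mutation would have to explain two independent knockouts and the rescue, which is very hard to believe.

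Could the knockouts simply be poor growers? A proportional growth defect should shorten them at 22 °C as well, and it doesn't. They gain 1 mm against 4 mm, or 1.5-fold against threefold, so the interaction isn't a product of the scale we choose. They might still be unable to sustain rapid elongation under any stimulus, with a limit that only shows when demand is high. That would matter if you claimed that the kinase senses temperature or acts specifically in warmth signalling. You only say it is needed for full elongation in response to warmth under these conditions, and that would remain true even if it worked in the downstream growth machinery. The word "full" also properly allows for the response that remains.

So none of these alternatives undermines your reading, and given those results I would be very confident in it. Run the comparison as designed, with no added controls, and report the conclusion in the words you have used. After that, the work can move on to where the kinase acts in the elongation pathway.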